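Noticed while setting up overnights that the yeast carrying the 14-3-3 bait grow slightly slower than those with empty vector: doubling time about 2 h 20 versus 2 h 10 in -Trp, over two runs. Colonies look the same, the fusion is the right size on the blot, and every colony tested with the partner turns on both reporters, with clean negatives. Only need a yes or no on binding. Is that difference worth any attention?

No, carry on. Ten minutes is within ordinary run-to-run variation, and even if it's real, a slight cost from expressing a bait is normal. With a full-size fusion, both reporters on in every colony and clean negatives, your two-hybrid answer is yes, they interact. Set up the overnights as usual.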